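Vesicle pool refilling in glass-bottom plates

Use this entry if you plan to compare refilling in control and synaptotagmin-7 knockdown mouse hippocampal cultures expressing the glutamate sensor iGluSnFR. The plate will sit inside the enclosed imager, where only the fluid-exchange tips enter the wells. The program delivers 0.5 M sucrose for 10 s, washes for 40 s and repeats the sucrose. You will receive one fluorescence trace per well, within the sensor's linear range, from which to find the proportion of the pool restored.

Use the ordinary ratio of second response to first, and read it as the fraction refilled.

1. Subtract background and account for bleaching as you normally would, so that both responses are on the same scale.

2. Integrate each sucrose-evoked transient above its sustained level, using equal windows. The first transient represents the full releasable pool, and the second represents what came back during the wash.

3. Divide the second integral by the first, with no electrical correction. Such corrections belong to whole-cell recording, where access resistance, the resistance between patch pipette and cell interior, approximately doubles across this pulse pair in cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both. There, the increase is expected to make recovery read low. Inside the imager no cell carries an electrode, so that resistance doesn't exist.

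4. Average wells within each culture preparation, because wells from one preparation aren't independent biological replicates. Enter the control and knockdown values as the fraction of the pool refilled at 40 s.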